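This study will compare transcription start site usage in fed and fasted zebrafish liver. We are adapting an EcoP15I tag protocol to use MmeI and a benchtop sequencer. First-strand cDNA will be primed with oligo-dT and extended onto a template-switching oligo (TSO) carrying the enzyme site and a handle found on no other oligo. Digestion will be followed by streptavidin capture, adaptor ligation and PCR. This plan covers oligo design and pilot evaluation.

Most people would first biotinylate the TSO alone, so that only 5′ ends reach the beads. That leaves the oligo-dT primer free to generate byproducts bearing its own sequence. One untested explanation is that reverse transcriptase copies the primer to its exposed 5′ end and then switches onto the TSO. The product would acquire both biotin and the handle, and pass for a real tag. Changing the restriction enzyme would not prevent this earlier event.

We will therefore specify 5′ biotin-TEG on both oligos. Poly(A)-end fragments will be captured too, but our final PCR uses the adaptor and TSO handle, so they should not multiply exponentially.

Because support is limited and qualitative, and our enzyme differs, the pilot will proceed as follows:

1. We will split one RNA sample between modified and unmodified oligo-dT primers, keeping everything else identical.
2. We will take both libraries through PCR, size selection and sequencing.
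3. Before filtering, we will divide reads containing the primer sequence or its reverse complement by total reads, and compare the two fractions.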